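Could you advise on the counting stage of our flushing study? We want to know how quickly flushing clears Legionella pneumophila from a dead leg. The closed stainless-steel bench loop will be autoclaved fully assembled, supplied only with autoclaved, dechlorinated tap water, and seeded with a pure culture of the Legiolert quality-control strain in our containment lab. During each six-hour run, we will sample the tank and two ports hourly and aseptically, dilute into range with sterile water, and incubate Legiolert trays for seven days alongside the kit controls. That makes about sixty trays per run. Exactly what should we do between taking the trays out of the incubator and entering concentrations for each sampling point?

The count depends on recognising positive wells and converting their pattern to a concentration in the original water. A Legiolert well is positive if it shows any brown colour or turbidity greater than the negative control. Either sign is sufficient, so counting only brown wells would underestimate the concentration.

Other organisms can produce false positives in building water, which raises the question of confirming wells by subculture. Here, however, the loop is autoclaved assembled, the feed and diluent are sterile, sampling is aseptic, and the only organism added is the kit's own control strain. There is no credible source of competing flora, so confirmation would add work without changing the counts. Colour from corrosion is similarly unlikely in diluted samples from a six-hour run in stainless steel, and dechlorination removes the concern that disinfectant could keep killing cells after sampling.

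The arithmetic matters because dilutions will change as the loop clears. The Legiolert table converts the numbers of positive large and small wells into a most probable number (MPN) per tray. Dividing by the volume of original sample in that tray gives the concentration, so an MPN of 50 from 0.1 mL represents 500 MPN/mL. Completely positive or negative trays give only limits. The tank and ports remain separate series, since their differences describe the clearance.

At seven days, check that the kit controls read correctly, then count the large and small wells showing brown colour or turbidity against the negative control. Read the MPN from the Legiolert table, divide by the original sample volume in the tray, and enter it by location and time. Record all-negative and all-positive trays as below and above their dilution-adjusted limits. This standard reading can be used confidently, without confirmation.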